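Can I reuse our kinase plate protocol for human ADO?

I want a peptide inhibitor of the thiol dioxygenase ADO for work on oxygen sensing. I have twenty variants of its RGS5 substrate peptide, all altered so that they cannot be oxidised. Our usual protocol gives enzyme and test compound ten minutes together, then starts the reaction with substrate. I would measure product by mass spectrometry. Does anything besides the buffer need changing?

Check the order of addition before committing all twenty. The related plant enzyme PCO4 can run several times faster after sitting with unreactive substrate mimics, so even an inhibitory peptide can score as an activator. Your solvent wells would not cancel that effect, since it requires contact with the peptide. The evidence comes from PCO4 alone, so you need to find out whether ADO behaves similarly.

Pick a few variants and run each two ways at identical final concentrations. In one, put the variant in the substrate solution. In the other, put it with ADO for your ten minutes. Let the enzyme stand equally long in both, and give each arrangement solvent and unrelated-peptide controls. Fit each linear range, then divide each variant's rate by its own solvent rate.

If preincubation raises that ratio, screen by simultaneous addition and confirm hits by dose-response in that order. If it lowers the ratio, suspect slow inhibition. If the orders agree, your existing sequence of additions is reasonable.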